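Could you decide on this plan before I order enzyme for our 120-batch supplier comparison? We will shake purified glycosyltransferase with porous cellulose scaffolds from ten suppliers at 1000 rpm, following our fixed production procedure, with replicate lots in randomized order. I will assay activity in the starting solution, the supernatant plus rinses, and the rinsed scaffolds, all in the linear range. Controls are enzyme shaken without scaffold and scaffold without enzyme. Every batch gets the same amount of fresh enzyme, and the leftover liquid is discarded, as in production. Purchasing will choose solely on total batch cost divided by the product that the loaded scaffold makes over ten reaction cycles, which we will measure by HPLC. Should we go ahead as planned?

The decision turns on whether anything that varies with supplier could distort cost per unit of product. Scaffolds may differ in more than binding capacity. At 1000 rpm, their size, buoyancy and roughness could change foaming and collisions, and therefore how much enzyme is inactivated. Enzyme shaken alone would not reproduce those conditions, so activity missing from the liquid could not safely be counted as bound.

That would compromise a ranking based on binding yield calculated by subtraction. Here, however, the rinsed scaffolds are assayed directly, and purchasing uses the product actually made. Since the shaking is the fixed production procedure, a scaffold that promotes enzyme damage will incur the same penalty in manufacturing. The activity balance may fail to close without making the ranking wrong.

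A weakly binding scaffold could also leave valuable active enzyme in solution. If that liquid were reused, charging each batch for the full dose would be unfair. It is discarded in both the comparison and production, and every batch starts with the same fresh amount, so the charge is correct.

Pore structure may limit substrate access, and some scaffolds may shed enzyme or break down with use. These effects could make initial activity a poor guide, but measuring product across ten cycles captures them over exactly the period that purchasing cares about. Product retained by cellulose would similarly reduce the recoverable output in real use. Material released from the scaffolds might mimic a signal, but HPLC separation and the enzyme-free scaffold controls address that possibility.

Finally, an unusual lot or a drift in enzyme quality across 120 batches could favor a supplier by accident. Replicate lots, randomized order and assays of the starting solution already cover these. Close suppliers may remain statistically tied, which would be a legitimate result.

The supplier differences that can reach the purchasing figure are thus either controlled or are real parts of production performance. Confidence in the design is high. Order the enzyme and run the comparison as planned.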